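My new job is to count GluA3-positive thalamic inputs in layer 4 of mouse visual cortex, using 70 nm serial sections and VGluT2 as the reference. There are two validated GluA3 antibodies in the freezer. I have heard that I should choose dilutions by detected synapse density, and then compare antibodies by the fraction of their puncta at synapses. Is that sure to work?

Yes, density reveals losses that the fraction misses. In mouse cortex, some validated glutamate receptor antibodies lose two- to eightfold in detected density between 1:25 and about 1:3000, while their fraction merely wanders by up to 15 percentage points or so. And yes, ranking antibodies to one target mainly by fraction agrees closely with expert judgment. What I cannot assume is a best dilution. The range 1:25 to 1:125 is usable for those antibodies, but nobody has shown it to be optimal, and its weak end can already cost nearly half the detections.

I will therefore stain with each antibody at 1:25, 1:125 and 1:625, and include a ribbon without it. VGluT2 and all settings will stay the same.

After aligning the sections, I will convert each channel to foreground probability from its own mean and standard deviation, look for adjacent puncta within 0.6 × 0.6 µm, and threshold the final map at 0.9. For ranking, I will start with puncta of at least 0.2 × 0.2 µm in two consecutive sections, remembering that a scarce target may not span both. Moving VGluT2 a few micrometres and rescoring will give me chance overlap.

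If the fraction holds within about 15 points, stays well above chance, and the blank shows few synapses, each antibody gets its weakest density-preserving dilution. If dilution lifts the fraction by more than that, a weaker stain may be worth its cost. If the checks fail, I will titrate each further and compare only those that clearly beat both controls.

Then I will reject any density far above 1 excitatory synapse per µm³, rank by fraction, and let density settle a near-tie. Even the leader could be unusable, so it goes into the thalamic count once it passes visual inspection and a knockout control.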